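Cells lie on the well floor beneath a migration assay's porous membrane. I've been reading that in long assays they cross, let go and sink, so counting only the membrane's underside underestimates crossing, especially after treatments that loosen attachment.

Antibody purification has a related weakness. An antibody that recognises a protein's shape can collect molecules with more of their sugar sites filled than is typical, possibly because the others fold poorly and bind weakly. Both methods report on whatever holds on.

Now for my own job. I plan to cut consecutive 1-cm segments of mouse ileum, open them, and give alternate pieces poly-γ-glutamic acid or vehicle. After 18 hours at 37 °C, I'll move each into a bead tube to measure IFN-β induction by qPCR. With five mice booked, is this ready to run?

My harvest also requires things to hold on, so it will miss whatever is special about those that don't. The segment is my membrane or antibody column, and villi shed overnight are my sunken cells or flow-through. They can account for all the detectable induction, leaving me to report wrongly that nothing happened.

I need two changes first. I'll chill the plate, gather medium and rinses with a wide-bore tip, and try five minutes at 500 × g and 4 °C, lysing the villus pellet separately so that wall RNA can't dilute it. I'll also stop alternating pieces. Villi from segments with a Peyer's patch can respond more strongly, so I'll pair patch with patch, and patch-free with patch-free, within each mouse.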